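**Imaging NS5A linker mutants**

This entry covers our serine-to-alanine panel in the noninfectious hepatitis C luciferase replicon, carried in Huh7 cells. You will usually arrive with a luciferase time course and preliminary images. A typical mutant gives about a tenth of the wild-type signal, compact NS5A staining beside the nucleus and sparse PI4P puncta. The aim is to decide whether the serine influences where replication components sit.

1. **Stay in the replicon.** Moving straight to an NS3-5B plasmid can mislead. Some mutants cluster under T7 expression yet appear normal in replicons, and reports disagree on whether S225A, which clusters during replication, does so from plasmids.

2. **Pick two equally impaired, unrelated mutants.** This is the decisive step, because they reveal what low replication does by itself. Try domain II substitutions, since linker neighbors may share your mutant's mechanism.

3. **Verify the match on imaging day.** Calculate (luciferase at fixation/luciferase at four hours), divided by wild type's ratio. The early reading corrects for delivery. Blot for comparable reductions in viral protein.

4. **Image everything together at 72 to 96 hours.** Include wild type, a polymerase-dead replicon for background and a phosphomimetic to probe the role of charge. Costain NS3, double-stranded RNA, PI4P or lipid droplets to learn what else moves.

5. **Score position and number separately.** Select positive cells at random, record every punctum's shortest distance to the nuclear outline and count puncta. Compare per-cell summaries across independent experiments. Trust redistribution more, because PI4P counts can fall in controls with normal distribution.

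6. **Interpret against the controls.** If they look like wild type and your mutant differs, poor replication is not the whole explanation. A shared change leaves specificity open. Neither outcome proves that mislocalization impairs replication.

7. **Exclude crowding.** Cells with weak replicons can grow faster. Electroporate wild type and mutant separately, with SNAP and CLIP tags in domain III, then seed one coverslip. First confirm that tagging preserves replication.

8. **Add plasmids as supporting evidence.** Persistent clustering does not require replication, while normal staining means only no detectable difference in that system. Check both outcomes against replicating cells. Run conflicting expression systems side by side, each with wild type.

Other groups report mixed results, so validate this approach with our cell stock before relying on it.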